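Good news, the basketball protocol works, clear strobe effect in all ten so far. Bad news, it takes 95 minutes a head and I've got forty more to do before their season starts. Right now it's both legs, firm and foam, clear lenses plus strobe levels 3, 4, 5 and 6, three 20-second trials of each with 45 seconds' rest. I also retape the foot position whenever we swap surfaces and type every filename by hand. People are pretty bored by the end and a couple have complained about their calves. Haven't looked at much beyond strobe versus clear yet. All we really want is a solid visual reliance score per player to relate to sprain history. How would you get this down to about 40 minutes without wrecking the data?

Cut to clear lenses plus one strobe level, keeping both legs, both surfaces and three trials. That takes you from 60 trials to 24, or 26 minutes at your current pace, leaving about 14 for setup and practice. Keep the 20-second duration and the repeats, because a reliance score compares two noisy measurements and needs that averaging.

You probably lose little, because strobe levels aren't an ordered dose. Higher ones block more vision but flicker more slowly, and on a firm surface healthy single-leg sway tends to plateau once vision is blocked about half the time. Check your model's timings, and plot sway by level on each surface, since foam may differ.

First spend an afternoon on your ten datasets:

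- Calculate each player's score at each level as the log of the strobe to clear ratio of mean sway velocity. Pick the level with the most repeatable differences between players and few failed trials, without looking at sprain history. If they are similar, take 3, provided it blocks vision at least half the time. Faster flicker may also separate chronically unstable ankles from healthy ones better, though that is uncertain.
- Compare firm and foam. If they rank players similarly, or foam causes many touchdowns, keep firm only and use five trials per condition. That is 20 trials and probably a better score.
- Plot sway against trial number. Fatigue or practice may have affected the long sessions, especially if the order was fixed.

For the sessions themselves:

- Alternate legs, so each rests while the other works. You can then reduce the gap to about 25 seconds, which still gives each calf over a minute off.
- Give one practice trial per condition, counterbalance clear and strobe order, and run each surface as one block, with a seated break between.
- Mark a permanent foot grid on the plate and foam, and note each player's position once.
- Generate filenames from the player ID and a prepared trial list, or use automatic numbering with a run sheet.

Keep both legs because sprains are side specific, and record side, number and recency. Fix your touchdown rule and primary score now.

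Time the new version on two people, and if possible repeat it in eight to ten to check reliability. Your first ten can contribute their matching conditions, but check that the result holds without them, since their sessions were much more tiring.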